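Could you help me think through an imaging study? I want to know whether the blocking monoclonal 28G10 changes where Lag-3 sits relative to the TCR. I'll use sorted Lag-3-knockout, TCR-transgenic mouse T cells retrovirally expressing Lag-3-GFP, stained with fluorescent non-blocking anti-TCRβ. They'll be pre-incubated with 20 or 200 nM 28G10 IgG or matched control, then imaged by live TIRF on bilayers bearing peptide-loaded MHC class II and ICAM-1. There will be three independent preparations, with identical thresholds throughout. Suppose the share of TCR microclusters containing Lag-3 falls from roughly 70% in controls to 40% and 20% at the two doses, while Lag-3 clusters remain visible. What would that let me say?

Let's first check whether the antibody runs out. At 20 nM we have about 10¹³ molecules per millilitre. A million cells with roughly 10⁵ Lag-3 molecules each offer 10¹¹ sites, so we have about a hundredfold excess. With a typical on-rate of 10⁵ per molar per second, binding takes roughly ten minutes at 20 nM and one minute at 200 nM. Incomplete occupancy at the lower dose is therefore plausible, and a graded response makes sense. Keeping antibody in the chamber will maintain that occupancy.

Next, we should ask whether the two-armed IgG makes the remaining clusters. It could, because Lag-3 can dimerise, giving the antibody a way to build chains. But for that to fake our result, the antibody would have to lower the overlap score without moving Lag-3 relative to the TCR. Gathering Lag-3 into aggregates away from the TCR is still a real change of position. Cross-linking therefore limits what we can say about mechanism and about the surviving clusters, while leaving our main question intact.

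We might also lose overlap if Lag-3 were internalised beyond the roughly 100 nm TIRF field, dropping spots below our fixed threshold. Going from 70% to 20% means losing about seven in ten positive microclusters, which would probably require substantial dimming. Persistent Lag-3 clusters argue against wholesale loss, and we can check total contact GFP and TCR cluster counts in the same images.

So we can say that 28G10 IgG dose-dependently reduces Lag-3's co-localisation with TCR microclusters, without abolishing visible Lag-3 clustering. That describes proximity at roughly 250 nm resolution, so it does not establish disruption of direct binding. We also shouldn't call the remaining clusters natural or blockade-resistant. If we want that further claim, we need a monovalent Fab at matched occupancy.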